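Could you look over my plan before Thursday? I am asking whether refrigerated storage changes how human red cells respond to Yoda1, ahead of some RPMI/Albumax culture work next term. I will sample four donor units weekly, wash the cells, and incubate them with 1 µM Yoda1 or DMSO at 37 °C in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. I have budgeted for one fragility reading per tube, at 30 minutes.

Your single reading suits this experiment. I would ask for 6- and 24-hour samples if you were dosing in RPMI/Albumax, where this concentration leaves fragility looking like vehicle for the first few hours. Your tubes contain saline with 2 mM calcium, in which the shift develops within 30 minutes, so keep your schedule.

Each week, run drug and DMSO side by side for every unit. Storage can alter baseline fragility, so each treated tube needs that day's control. Keep the haematocrit and solvent concentration constant, and use aliquots of one drug stock.

At the half hour, pipette 10 µL of suspension into 250 µL of each hypotonic dilution. Allow 5 minutes for lysis, pellet the remaining cells, and measure supernatant absorbance at 415 nm. Take the midpoint of a four-parameter sigmoid as C50, then plot treated minus DMSO C50 against storage week for each donor.

A difference moving toward zero means a weaker dehydration response under these conditions. Plot the DMSO values alongside it so that baseline drift is visible, and go ahead on Thursday.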